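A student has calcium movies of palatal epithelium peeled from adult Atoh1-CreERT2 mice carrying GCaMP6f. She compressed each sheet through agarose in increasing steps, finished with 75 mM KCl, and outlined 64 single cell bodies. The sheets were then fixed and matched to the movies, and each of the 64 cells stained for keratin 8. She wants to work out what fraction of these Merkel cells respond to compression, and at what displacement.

Begin with where the light comes from. An outline collects background light, B, plus fluorescence from the cell expressing GCaMP. That fluorescence reports calcium, whatever the cell's identity.

This matters in adult oral epithelium, where Atoh1-CreERT2 can label mostly non-Merkel cells that also respond to compression. When the label is the only evidence of identity, a response cannot be credited to a Merkel cell, and VGLUT3-Cre is the better starting driver. Here, however, every outline contains one cell confirmed by the Merkel marker keratin 8. Identity is settled, so the ordinary calculation applies.

1. Compression moves the tissue, changing which pixels a cell occupies. Register the frames and discard those that lose focus.

2. Background adds to the signal. Measure it in a nearby unlabeled area and calculate F = measured intensity − B.

3. The remainder is approximately F = a × g(c), where a reflects indicator abundance and optics, and g(c) describes brightness at calcium concentration c. Averaging the frames before the stimulus gives F0 = a × g(c0).

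4. Calculate (F − F0)/F0 = [g(c) − g(c0)]/g(c0). The factor a cancels, so bright and dim cells can be compared.

5. Injury can leave calcium elevated. Exclude cells that never return to baseline.

6. A dead cell and an insensitive cell both give flat traces. Use the KCl response to establish which cells are viable.

7. Apply one response criterion, set above baseline noise, to every cell. Each responder's threshold is the smallest displacement that meets it.

8. Divide the number of viable cells responding to compression by the total number of viable cells retained, and give the result for each mouse.

A responding fraction of around one in five would be unsurprising. She can report her fraction and thresholds as Merkel cell measurements, using the mice and movies she already has.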